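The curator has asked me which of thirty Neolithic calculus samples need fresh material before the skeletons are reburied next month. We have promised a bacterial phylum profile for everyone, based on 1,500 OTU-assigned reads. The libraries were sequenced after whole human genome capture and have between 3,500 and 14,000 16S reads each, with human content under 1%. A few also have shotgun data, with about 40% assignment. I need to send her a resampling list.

My list depends on how many reads will actually reach OTUs. At the shotgun rate, 3,750 16S reads would suffice and nearly everyone would pass. But capture can roughly halve that rate, even though the 16S fraction stays put, human DNA remains minor, and human fragments grow longer. I could release the very skeletons we still need.

I will therefore score each library as its 16S count × 0.4 × 0.5, and provisionally flag anything below 7,500 16S reads. A library with 5,000 would deliver only about 1,000 assigned reads.

Reburial is final and the factor rests on little evidence, so I will check it by analyzing our shotgun and captured pairs the same way. Actual assigned counts will decide the final list.

For each shortfall, I will check duplication to see whether more sequencing could help, and look for leftover extract or uncaptured library. I will request calculus only where those options fail. Samples that reach 1,500 can go back, because the reduced yield should leave broad phylum proportions largely intact.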